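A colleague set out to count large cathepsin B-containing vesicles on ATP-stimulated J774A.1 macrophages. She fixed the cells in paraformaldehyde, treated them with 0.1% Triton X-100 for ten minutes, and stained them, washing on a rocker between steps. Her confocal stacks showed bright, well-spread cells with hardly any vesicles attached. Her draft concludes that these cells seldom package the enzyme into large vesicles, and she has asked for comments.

The conclusion is premature, because this procedure can remove vesicles while leaving handsome cells. Paraformaldehyde fixes lipids poorly, which is probably why a mixture as weak as 0.01% SDS and 0.004% Triton can dislodge them. Scanning electron microscopy could reveal the pits left behind, with a deliberately stripped coverslip as a reference.

The essential change is far less detergent. She should combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% SDS and 0.0006% Triton. Newly fixed cells get 8 minutes in this at room temperature and a single gentle wash, with no rocker. Every later solution should be detergent-free. She can then count vesicles above 0.5 µm, excluding bodies with DAPI-stained nuclear fragments.

Her revised draft should say that stained counts understate the original number, since roughly half may still disappear. That figure is approximate, so she should compare transmitted-light counts after fixation and after staining. The recipe is based on a single marker, so her antibody also needs isotype and no-detergent controls.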